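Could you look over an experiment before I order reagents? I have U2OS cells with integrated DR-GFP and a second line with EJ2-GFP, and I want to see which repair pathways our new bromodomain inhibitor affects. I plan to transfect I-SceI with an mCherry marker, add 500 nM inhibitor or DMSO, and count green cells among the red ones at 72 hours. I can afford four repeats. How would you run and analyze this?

The standard analysis divides the drug's green fraction by DMSO's, which assumes your inhibitor adds no fluorescence of its own. If it does, impaired repair can look normal, and mCherry gating and four repeats will not help. A BET inhibitor can do this in EJ2-GFP cells, though evidence is too sparse to predict your compound's behavior.

Your most valuable addition is therefore a set of wells without I-SceI. Give both lines DMSO or 500 nM inhibitor for 72 hours, and examine these first. If backgrounds match, proceed as planned.

If the increase is appreciable beside the I-SceI signal, treat that reporter's result as confounded. Switch to non-replicating reporter plasmids linearized in vitro. Pretreat parental cells for two hours, transfect cut and intact versions in parallel for each treatment, and read at 24 hours, checking that the cell cycle has not shifted.

For each sample, F is positive count times mean intensity for the reporter, divided by that product for the transfection marker. Compare 100 × F(cut)/F(intact) across treatments. A decrease suggests chromosomal inhibition without proving it.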